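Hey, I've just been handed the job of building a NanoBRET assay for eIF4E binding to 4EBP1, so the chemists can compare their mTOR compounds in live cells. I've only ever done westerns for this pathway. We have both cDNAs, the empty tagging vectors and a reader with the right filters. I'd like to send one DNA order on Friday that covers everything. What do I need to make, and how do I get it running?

Make eight fusions: each protein with NanoLuc or HaloTag at either end. On Friday, order primers for those, plus 4EBP1 fragments fitting every vector for nonbinding Y54A/L59A and constitutively binding T37A/T46A/S65A/T70A controls. Get HaloTag 618 ligand, NanoBRET substrate and Torin1 too.

1. Transfect HEK293 cells with all eight pairings at 1:10 and 1:100 donor to acceptor.
2. Next day, replate 20,000 cells per white 96-well with 100 nM ligand, including no-ligand wells. Keep serum present, since starvation shrinks the window.
3. The following day, give 250 nM Torin1 or DMSO for two hours, add substrate and read. Calculate acceptor/donor, subtracting the no-ligand ratio.
4. Choose the pairing with the largest Torin1-induced rise and confirm both mutants stay flat.
5. Run ten-point, threefold compound dilutions, checking one against your phospho-4EBP1 western.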